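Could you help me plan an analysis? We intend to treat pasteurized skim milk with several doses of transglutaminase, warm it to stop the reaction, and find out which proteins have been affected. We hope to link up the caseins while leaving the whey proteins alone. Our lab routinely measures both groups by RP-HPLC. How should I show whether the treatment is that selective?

Most people would overlay the chromatograms and take shrinking casein peaks beside undiminished whey peaks as proof of selectivity. That works for the casein monomers, but it can mislead you about whey. In pasteurized skim milk treated with Activa YG, whey peaks can grow while the major whey monomer bands fade with dose on a gel. The enzyme cannot make whey protein, so those areas should not be converted into amounts.

Prepare milk at 0, 1, 2 and 3 U/g protein, and give every portion the same incubation and inactivation heating. Keep some additional enzyme-free milk out of the inactivation step, so that you can see what heat alone does. Run all five samples by non-reducing SDS-PAGE on a 4–20% gradient gel with milk protein standards.

Compare the β-lactoglobulin and α-lactalbumin monomer bands in each treated lane with those in the heated zero-dose lane. If they weaken as the dose rises, report a qualitative loss of whey monomers, whatever the peaks show. Call the treatment selective only if those bands hold up too.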